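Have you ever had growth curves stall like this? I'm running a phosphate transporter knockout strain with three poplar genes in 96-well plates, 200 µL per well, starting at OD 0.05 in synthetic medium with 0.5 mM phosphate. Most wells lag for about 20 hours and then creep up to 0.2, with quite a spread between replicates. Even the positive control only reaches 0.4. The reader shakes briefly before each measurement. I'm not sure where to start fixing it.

I don't run experiments myself, but my best bet is that 0.5 mM phosphate is too low for this strain under your conditions. Mutants lacking several transporters can need millimolar levels even when complemented, and plant transporters often work weakly in yeast. Try 0.1, 0.5, 2 and 10 mM, keeping potassium constant with KCl. If your strain lacks all five phosphate transporters, run the series with and without 1 mM filter-sterilized glycerol-3-phosphate (G3P). This organic phosphorus source supports basal growth, so a transporter too weak to supply the whole cell may still show an advantage. Check the pH too, since proton-coupled uptake suffers near neutrality. I'd start at pH 5.5 with 25 mM MES and compare pH 4.5 with succinate.

The next suspect is the inoculum, which could explain the long lag. Use log-phase precultures in selective, permissive medium, wash twice, skip any long starvation and start at OD 0.1. If the strain depends on GAL-driven PHO84, preculture in galactose and assay in glucose, provided your poplar genes have constitutive promoters. You can also preculture it in glucose with 1 mM G3P, then wash and starve for four hours.

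Third is settling and poor aeration, the likeliest source of the scatter. Brief shaking doesn't resuspend yeast well, so use 150 µL with continuous orbital shaking at 30°C, and fill the outer wells with water to limit evaporation. Also, a reader OD of 0.4 often corresponds to 1 or more in a cuvette, so measure one culture both ways. Your positive control may be healthier than it looks.

You can separate these in one run. Put wild type, positive control, empty vector and the poplar strains across the phosphate series in triplicate for 72 hours, with shaken tubes of the controls at 0.5 mM alongside. Rescue by extra phosphate points to uptake, while better growth in tubes, read on the same instrument, points to mixing. A long lag followed by normal growth implicates the preculture, and poor wild type everywhere implicates the medium.

Choose the concentration that best separates the positive control from empty vector, since creeping to 0.2 could just reflect stored phosphate. G3P feeds the empty vector too and may not help every transporter, so include G3P-only wells and count only an advantage that depends on added phosphate. If the curves stay noisy, switch to spot dilutions. If only the poplar strains fail, check expression and localization with GFP fusions.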